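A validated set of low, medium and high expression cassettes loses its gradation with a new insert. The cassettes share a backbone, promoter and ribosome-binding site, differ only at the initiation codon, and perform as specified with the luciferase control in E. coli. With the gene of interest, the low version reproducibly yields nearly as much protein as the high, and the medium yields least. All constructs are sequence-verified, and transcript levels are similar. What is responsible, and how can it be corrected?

The likeliest cause is that start-codon strength depends on the gene that follows. Even ATG, GTG and TTG can shift severalfold and change rank behind identical upstream sequences, so low, medium and high describe the cassettes only with luciferase. The mechanism is uncertain, but one candidate is an mRNA hairpin between your insert and the translation initiation region. Changing the start codon then alters folding as well as initiator tRNA recognition.

First check whether the insert retained its own ATG or has a nearby in-frame start, which could bypass the cassette's codon, although this explains flattening better than reversal. If protein persists with an in-frame stop between the two, remove the second start or its ribosome-binding site.

Then calibrate on your own gene. If the existing constructs cover the levels you need, relabel them. Otherwise, randomize the start codon with an NNN primer and screen about 100 colonies, since many may be inactive. Sequence, rebuild and retest those with useful levels alongside ATG. If assays are costly, rank ATG and its nine single-base variants. Use whole-cell lysates, so that solubility differences don't mislead you.

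If the range is still too narrow, fold each transcript from its 5′ end to about 100 bases into the gene using RNAfold. Test two designs with synonymous, A/T-rich changes in roughly codons 2 to 12 that leave the region open. If recoding fails, use a bicistronic design, in which ribosomes translating a short upstream peptide unfold the initiation region. Alternatively, fuse the first 15 to 30 luciferase codons to your gene, if it tolerates an extension. Recheck the ranking after any of these changes.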